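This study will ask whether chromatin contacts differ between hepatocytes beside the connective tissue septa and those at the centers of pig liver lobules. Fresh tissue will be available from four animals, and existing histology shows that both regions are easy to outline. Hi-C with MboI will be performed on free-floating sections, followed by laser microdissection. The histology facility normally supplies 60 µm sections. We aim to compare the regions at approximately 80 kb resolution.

We will request 8–10 µm sections. The facility's usual thickness would ease handling but probably leave much of the chromatin uncut, a loss that analysis cannot repair.

1. Small blocks will be fixed in 1% paraformaldehyde for 4 h at 17°C and quenched with glycine. Clear nucleosomal bands after micrococcal nuclease digestion will exclude overfixation. They will not validate thickness, because this nuclease also works in sections where MboI performs badly.

2. Sections will be cut in ice-cold PBS, with the vibratome initially at 0.5 mm/s and 0.75 mm amplitude.

3. They will be lysed on ice for 20 min in buffer with 0.2% Tween-20, incubated in 1.2% SDS at 65°C for 1 h, and treated with 1% Triton X-100 at 37°C for 15 min.

4. Overnight MboI digestion and a 2 h biotin fill-in, both at 37°C, will precede an 8 h ligation at 25°C.

5. Because the thickness limit rests on mouse liver gels, we will first take spare pig sections of 8, 10, 20 and 40 µm through these steps. Study samples will proceed only at a thickness giving a shorter smear on digestion and a sharp high-molecular-weight band on ligation.

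6. After staining, we will dissect about 1,500 nuclear profiles per region per animal. As nuclei are cut through, this should supply the roughly 750 diploid equivalents needed for 80 kb maps. We will verify input by dividing DNA mass by 6 pg.

7. Following library preparation, sequencing and deduplication, we will look for about two thirds or more valid pairs, with around four fifths of those within chromosomes. Libraries well below these guides will be investigated.

8. Accepted maps will be matched for depth and normalized, and the regions will be compared within each pig, with animals serving as replicates.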